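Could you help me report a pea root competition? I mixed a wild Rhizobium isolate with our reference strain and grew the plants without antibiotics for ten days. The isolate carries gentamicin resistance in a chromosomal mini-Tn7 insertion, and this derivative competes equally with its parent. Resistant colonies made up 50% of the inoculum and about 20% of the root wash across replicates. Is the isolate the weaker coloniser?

A hasty count can mislabel a good coloniser as weak when its resistance sits on a plasmid. Some wild rhizobia shed even RK2 par-stabilised vectors, and those cells vanish from selective plates. Your marker is in the chromosome and has been checked against the parent, so that problem does not apply.

Use the counts as they stand. Divide final odds by initial odds: (0.20/0.80)/(0.50/0.50) = 0.25. Calculate this index for each plant and report the geometric mean with a confidence interval. Your isolate is the weaker coloniser under these conditions.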